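A neuroscientist matching clusters of neural responses to features of a task would naturally assume that the best-scoring match reveals how many features the neurons encode. My reading says that it tends to give too few, probably in part because related features produce clusters that run together.

A microbiologist similarly trusts an isolated colony to be one strain. Yet different root-nodule bacteria can share a colony through repeated purification, probably by clumping. One merger is statistical and the other physical, but each gives several things one name.

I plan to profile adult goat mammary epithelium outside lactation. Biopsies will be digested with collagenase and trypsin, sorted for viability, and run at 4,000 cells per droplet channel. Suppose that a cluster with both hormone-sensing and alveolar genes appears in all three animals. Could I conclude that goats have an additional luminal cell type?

I would be naming something without knowing that my method had resolved it. Attached neighbours would blend like the neural clusters, and could survive sorting as the bacteria survive streaking. The direction differs, though. Free cells of both parents would remain, so I would count too few cells but one type too many.

Mouse mammary doublet estimates can be roughly 30% after sorting, probably owing to persistent junctions. I can only suspect this in goats, but the loading rate cannot exclude it. For each animal, I will build a synthetic doublet from equal parts of the parents' mean normalized profiles. A correlation of 0.99 or more, beating either parent, together with raised counts, concentrated DoubletFinder calls and no private markers, will mean putative doublets. I will keep proliferating clusters, and name a new type only after seeing both programs inside individual cells in sections.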